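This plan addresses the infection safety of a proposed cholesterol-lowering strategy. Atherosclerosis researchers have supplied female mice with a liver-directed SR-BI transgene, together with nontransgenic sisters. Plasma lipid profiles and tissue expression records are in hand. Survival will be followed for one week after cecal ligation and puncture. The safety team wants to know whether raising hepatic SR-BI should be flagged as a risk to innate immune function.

Excess deaths in such mice can arise when hepatic SR-BI leaves resting adrenals almost lipid-free, limiting corticosterone during sepsis despite minimal adrenal transgene expression. Survival alone would therefore misclassify the hazard. Evidence in females is lacking, so we will measure cortical lipid and septic corticosterone directly.

Transgenics and their sisters will each be allocated to steroid replacement or vehicle. Benefit will be assessed against vehicle recipients of the same genotype, because harm to controls can masquerade as rescue. Benefit accompanied by low lipid and corticosterone will be flagged as a probable adrenal risk.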